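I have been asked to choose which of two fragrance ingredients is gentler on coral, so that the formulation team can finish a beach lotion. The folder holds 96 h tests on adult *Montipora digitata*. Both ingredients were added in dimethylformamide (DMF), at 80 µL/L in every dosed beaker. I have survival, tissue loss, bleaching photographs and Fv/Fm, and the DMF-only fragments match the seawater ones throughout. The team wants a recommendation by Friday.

What stops me is 80 µL/L of DMF with no record of polyp behaviour. That is within the customary 100 µL/L limit, yet it can make this coral expel its mesenterial filaments, the digestive threads. All four measurements in my folder can stay normal at over ten times that limit, so matching controls cannot tell me the animals were unstressed.

Would the ranking change? I don't know, because DMF's influence on other chemicals' toxicity is untested here. Friday's answer must be provisional, and I will request a solvent-free repeat.

Provided both ingredients dissolve at milligrams per litre, I will stir an excess of each in seawater, in glass, for at least 48 h at test temperature. After an hour's settling, I will pipette out the central 80% and dilute it. I will renew solutions at 48 h and analyse fresh and aged water, then rank on each ingredient's bleaching EC50 or LC50, whichever is lower.

Should DMF prove essential, I want about 6 µL/L or less throughout, with ejection scored against both controls.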